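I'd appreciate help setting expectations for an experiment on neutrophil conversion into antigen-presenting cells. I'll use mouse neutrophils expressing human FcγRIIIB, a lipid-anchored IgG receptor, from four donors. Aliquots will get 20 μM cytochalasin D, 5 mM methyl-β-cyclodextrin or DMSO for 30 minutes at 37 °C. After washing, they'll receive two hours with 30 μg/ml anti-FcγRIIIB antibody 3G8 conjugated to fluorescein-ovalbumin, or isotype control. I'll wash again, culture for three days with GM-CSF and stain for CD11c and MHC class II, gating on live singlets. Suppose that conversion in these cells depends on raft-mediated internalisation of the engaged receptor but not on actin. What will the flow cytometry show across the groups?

The 3G8 conjugate will engage FcγRIIIB and, on your assumption, trigger conversion by entering through cholesterol-rich rafts. Methyl-β-cyclodextrin extracts cholesterol and should impair that step, whereas cytochalasin D disrupts actin, which this route doesn't need. Cholesterol recovers gradually after washout, but the antibody pulse follows immediately and unbound conjugate is then removed, so substantial inhibition should persist.

Could the drugs instead remove the receptor or prevent antibody binding? To change the pattern, cytochalasin would have to leave too little receptor to trigger conversion. Neutrophils can shed some FcγRIIIB when perturbed, but neither drug directly cleaves its anchor or attacks the 3G8 epitope, and 30 μg/ml is ordinarily a saturating antibody concentration. Near-complete loss after this short treatment is unlikely. Any partial loss with cyclodextrin would push in the same direction as blocked uptake, so it would not change the prediction.

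On day three, expect a clear CD11c-positive, MHC class II-positive population among live singlets in the DMSO plus 3G8 conjugate group. Cytochalasin D plus conjugate should give a similar proportion. Methyl-β-cyclodextrin plus conjugate should give markedly fewer double-positive cells, approaching its isotype control if inhibition is thorough. All three isotype groups should remain at the low background produced by GM-CSF alone. Absolute percentages will vary among the four donors, but within each the ranking should be DMSO and cytochalasin high, cyclodextrin low, and isotypes at baseline.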